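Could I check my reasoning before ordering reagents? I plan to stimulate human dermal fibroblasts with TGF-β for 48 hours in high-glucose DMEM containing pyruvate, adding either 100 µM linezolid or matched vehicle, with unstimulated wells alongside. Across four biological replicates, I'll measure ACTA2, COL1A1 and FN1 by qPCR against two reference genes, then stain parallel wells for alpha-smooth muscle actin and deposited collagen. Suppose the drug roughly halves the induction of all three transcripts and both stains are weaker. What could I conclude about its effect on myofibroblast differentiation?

Linezolid inhibits mitochondrial ribosomes as well as bacterial ones, so at 100 µM I'd expect respiratory complexes to decline gradually as existing subunits are diluted or turned over. That makes me wonder whether weaker markers could simply mean sick cells. But the exposure is only 48 hours, and your medium supplies glucose for glycolytic ATP and pyruvate to regenerate NAD+, so fibroblasts should cope well. Having somewhat fewer cells also wouldn't halve three transcripts relative to two stable reference genes. Cell number matters more for deposited collagen, which you can express per nucleus from the same images.

So your reasoning holds. If the effect is consistent across the four replicates, you could conclude that linezolid partially inhibits TGF-β-induced myofibroblast differentiation under these conditions. The unstimulated wells define the induction, the vehicle accounts for the solvent, and the stains show that the change extends to protein and matrix. Reduced mitochondrial translation would be the likely mechanism, although these readouts don't measure it. I'd go ahead and order.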